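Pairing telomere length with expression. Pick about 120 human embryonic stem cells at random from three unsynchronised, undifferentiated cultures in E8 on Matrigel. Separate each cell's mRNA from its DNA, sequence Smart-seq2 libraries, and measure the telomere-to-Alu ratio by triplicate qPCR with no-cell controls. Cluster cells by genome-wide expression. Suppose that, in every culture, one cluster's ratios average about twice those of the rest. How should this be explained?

Cell cycle deserves consideration first, because it can drive expression clusters and many of these cells will be in S phase. However, your ratio cancels DNA content, since a G2 cell has doubled both telomeres and Alu. Only replication timing matters. Alu-rich DNA tends to replicate early, while human telomeres replicate throughout S phase. As a rough illustration, copying 70% of Alu but only 30% of telomeres gives 1.3/1.7, a dip of about a quarter. A twofold gap would require nearly all of one target to be copied before any of the other, with the cells concentrated in that window. That is implausible.

Damaged cells could also cluster together and give odd ratios, but general DNA loss cancels. A consistent doubling would need strongly selective recovery, which is unlikely if that cluster's Alu Cq values and library quality are ordinary.

The likeliest explanation is a real, recurring subpopulation with roughly twice the telomere content, most simply longer telomeres, and a distinct expression state. Use its marker genes, including pluripotency and telomere maintenance genes, to characterise it. The association does not tell you whether telomere length drives that state, follows from it, or is inherited alongside it in a subclone.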